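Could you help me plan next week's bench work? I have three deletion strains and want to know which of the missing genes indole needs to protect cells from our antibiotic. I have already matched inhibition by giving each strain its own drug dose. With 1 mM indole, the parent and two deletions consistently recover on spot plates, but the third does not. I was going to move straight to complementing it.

Titrate indole first, because the third strain's protective range may simply have moved. The other two genes are already shown not to be strictly required.

Spot the third strain and parent on 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without their matched drug doses, bagging concentrations separately. Failing rescue, try 0.05 mM, a tolerated 2 mM, and adjacent drug doses. Claim a requirement within that range only if the response stays flat and complementation restores it. Shifts are known mainly from qualitative Pseudomonas work, so look in both directions.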